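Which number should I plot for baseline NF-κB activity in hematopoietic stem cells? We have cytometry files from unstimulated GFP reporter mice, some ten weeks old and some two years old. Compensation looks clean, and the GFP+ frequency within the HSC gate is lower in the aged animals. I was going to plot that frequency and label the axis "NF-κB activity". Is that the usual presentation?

Measure the pathway independently before labeling anything "activity". In fresh samples, assay phospho-p65 in pooled Lin− Sca-1+ c-Kit+ cells, plus Il6 transcripts and surface IL-6R and TLR4 in HSCs. Let those determine the direction of change.

They can climb with age while GFP+ frequency drops, possibly because low-level signaling goes unseen and highly activated HSCs differentiate away. The evidence is limited to one reporter line, so check yours: confirm that old cells turn green upon stimulation, and ask whether GFP+ HSCs replate worse than GFP− HSCs, especially with age. Meanwhile, label the axis "% GFP+".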